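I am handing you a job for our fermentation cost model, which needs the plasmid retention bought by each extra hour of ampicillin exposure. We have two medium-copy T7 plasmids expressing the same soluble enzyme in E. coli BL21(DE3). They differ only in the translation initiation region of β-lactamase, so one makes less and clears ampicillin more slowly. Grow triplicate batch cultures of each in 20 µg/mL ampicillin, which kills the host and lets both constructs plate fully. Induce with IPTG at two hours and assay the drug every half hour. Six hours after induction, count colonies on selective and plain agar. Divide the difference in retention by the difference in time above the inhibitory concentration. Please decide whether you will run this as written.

The division gives retention per hour only if the two plasmids affect retention solely through how long the ampicillin lasts. I need to see what else changes when a cell makes less β-lactamase.

The weaker construct might fail on selective agar and look lost, but both plate fully at this concentration, so I have little reason to pursue that. The drug might also vanish from both cultures before induction, leaving a tiny denominator. That is plausible at 20 µg/mL, although the half-hourly assays would at least reveal it.

Then there is the β-lactamase itself, which must be translated and exported. Making more raises the cost of carrying the plasmid, and that cost helps determine how quickly plasmid-free cells take over. Could it be negligible? Before induction, perhaps. But I know that the usual T7 terminator leaks, and that in many such vectors the resistance gene lies downstream in the same orientation. If that holds here, IPTG also drives β-lactamase transcription, and the stronger initiation region could impose a much larger load on already stressed cells. I have no map, so this remains a risk.

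The weak construct could therefore retain its plasmid better even if the extra exposure did nothing. My calculation would credit that whole benefit to ampicillin, and neither triplicates nor drug assays would expose the mistake, because burden and clearance always change together. The cost model would then recommend buying antibiotic for a gain that came from the construct.

I need exposure to vary while the plasmid stays the same. Topping up the drug does that, and it is also what the plant would actually pay for. Accumulated β-lactamase may destroy each addition quickly, so the hours must still come from the measured concentrations.

I am confident the proposed ratio cannot isolate the number wanted, and I will not run it as written. I will use the intended production construct in triplicate, replenish ampicillin for different durations, keep induction and harvest times fixed, and plot retention against measured time above the inhibitory concentration.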